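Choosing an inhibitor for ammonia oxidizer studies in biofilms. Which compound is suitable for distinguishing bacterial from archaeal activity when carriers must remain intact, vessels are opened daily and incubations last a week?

Use allylthiourea (ATU). It is water soluble and nonvolatile, so it diffuses into intact carriers and survives daily opening, and it inhibits bacterial ammonia oxidizers at much lower concentrations than most archaea.

- Test 10, 30 and 100 µM on spare carriers and choose the lowest dose at which inhibition plateaus. Thick biofilms may need the upper end, where some archaea are partly inhibited.
- Run at least triplicate treated and untreated vessels, well mixed and aerated, allowing an hour or two for penetration.
- Renew the medium and ATU every two days or so, treating controls alike, because biofilms can degrade it.
- Measure ammonium and nitrite plus nitrate daily. Base the split on the first day or two, before populations shift.

ATU also inhibits comammox, so the sensitive fraction includes them. The resistant fraction is putatively archaeal, which is worth supporting with amoA qPCR. If activity rebounds, add fresh ATU, and a prompt drop points to inhibitor loss.

Octyne at about 4 µM dissolved is a good alternative if you can reseal and redose after every opening, although plastic carriers may absorb it. It works best here as a short, sealed cross-check.

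Include ATU in your ammonium standards, since it can interfere with indophenol color development.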